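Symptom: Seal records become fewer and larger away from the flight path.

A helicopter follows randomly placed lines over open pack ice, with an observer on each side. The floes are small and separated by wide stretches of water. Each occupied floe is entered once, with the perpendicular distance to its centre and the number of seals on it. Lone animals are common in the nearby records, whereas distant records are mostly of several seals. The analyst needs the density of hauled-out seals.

Dividing the raw count by the whole area scanned would underestimate density here, because small groups far from the helicopter are being missed.

**Diagnosis.** The same pattern can arise without any losses when observers decide where loose aggregations end, splitting them near the line and lumping them farther out. Total animals per distance band then stay flat, and a strip transect is appropriate. In this survey, however, one floe makes one record at every distance. Water fixes the group boundaries, so ordinary distance sampling applies.

**Remedy.**

1. Plot the perpendicular distances. Look for rounding and for a blind zone beneath the aircraft, which must be excluded from both the data and the searched area.

2. Drop the sparse outer tail, commonly about the farthest 5% of records. Call the remaining width searched on each side w.

3. Fit half-normal and hazard-rate detection functions. Try seals per floe as a covariate, along with observer and visibility if recorded.

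4. Compare the candidates by AIC and check goodness of fit, especially near the line.

5. For each occupied floe, obtain p, its fitted detection probability averaged across the searched width, given its covariates.

6. Calculate D = Σ(s/p)/(2wL), where s is the number of seals on the floe and L is the total line length. This step matters most, as it gives easily overlooked lone seals a larger correction than conspicuous groups.

7. Resample whole transects, refitting the model each time, to obtain a confidence interval. Check that a somewhat different truncation distance gives a similar answer.

**Limits.** The calculation assumes that seals at the nearest searched distance are always seen. If that is unverified, present the result as a relative index. Estimating the whole population also requires the proportion hauled out during the flights.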